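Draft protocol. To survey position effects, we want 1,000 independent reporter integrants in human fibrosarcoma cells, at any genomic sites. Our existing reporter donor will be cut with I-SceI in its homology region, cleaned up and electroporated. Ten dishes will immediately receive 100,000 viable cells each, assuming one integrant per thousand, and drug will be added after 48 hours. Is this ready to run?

Comments. Sibling clones are the customary worry in such a collection, but plating immediately separates the cells before they divide.

The budget, however, takes for granted that DNA sent in with open ends arrives fit for use. Although ends help a molecule integrate, they probably also shorten its life during delivery, and the net effect can be a loss. Here that would leave you with too few insertion sites, and you wouldn't know until selection was over.

The size of the loss has to be measured, but figures from one fibrosarcoma line offer a guide. One per thousand is typical of circular donor cleaved in the cell. Pre-cut donor gives about a third of that, so expect nearer 350 colonies than 1,000. Make these changes first.

1. Omit the digest. Deliver 10 micrograms of circular donor in 0.8 mL with a few micrograms of messenger RNA for nuclear-localized I-SceI, which avoids integrating an expression plasmid.
2. Pilot several densities, with about 500 unselected cells per condition to measure plating efficiency.
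3. Calculate dishes as 1,000 divided by the product of integration frequency and viable cells per dish.
4. If you keep the digest, provisionally allow thirty dishes.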